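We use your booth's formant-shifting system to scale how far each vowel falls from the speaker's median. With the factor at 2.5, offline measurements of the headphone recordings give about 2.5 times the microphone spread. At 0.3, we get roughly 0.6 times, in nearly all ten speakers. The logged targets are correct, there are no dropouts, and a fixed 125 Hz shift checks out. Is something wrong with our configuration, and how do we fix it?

Your configuration is probably fine, and my best bet is a noise floor. Natural deviations are small, so errors in online tracking, filtering and offline measurement can dominate what's left after you shrink them. Variances add, so noise of about half the microphone spread turns 0.3 into 0.6 while barely changing 2.5. A fixed shift checked by its mean wouldn't reveal this.

To check, regress signed headphone deviations on signed microphone deviations, separately for F1 and F2, using matched, delay-corrected windows. A slope near 0.3 with wide scatter means the scaling works, and a nonzero intercept suggests a constant offset. Then replay the microphone recordings through the system at factors of 0 and 1. Spread remaining at 0 is your floor, while disagreement between input and output at 1 mostly reflects offline measurement.

If the offline measurement is responsible, tune the formant ceiling for each speaker, average over the middle half of the vowel and correct obvious mistracks. If the online tracks disagree with your checked ones, tune each speaker's LPC order, because that error is really in what they hear.

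If the slope itself is near 0.6, look for the shift starting late in your window, the tracker underestimating deviations, or unprocessed voice mixed into the headphones.

Should a floor remain, choose the factor from the measured output. For half the natural spread, start at 0 and raise it only if the ratio falls clearly below 0.5. A true 0.3 may be out of reach, so report the achieved ratio alongside the nominal one.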